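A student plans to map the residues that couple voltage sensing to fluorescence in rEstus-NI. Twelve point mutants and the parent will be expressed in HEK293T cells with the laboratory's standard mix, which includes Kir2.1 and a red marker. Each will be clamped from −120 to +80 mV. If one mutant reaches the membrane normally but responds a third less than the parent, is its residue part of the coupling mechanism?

Every mutant will be measured in the company of another overexpressed membrane protein. A mutation can change either a molecule's own workings or its susceptibility to a neighbour, and measurements that always include the neighbour cannot separate the two.

The neighbour here is Kir2.1. Sensor mutants that behave alike alone can lose anywhere from 15% to 65% of their response in its presence. The student might thus assign a coupling role to a residue that merely affects vulnerability to the channel. Dividing by the parent's response leaves that error intact.

Kir2.1 reduces the amplitude of ASAP-type sensors and shifts their midpoints positive, probably by touching the voltage-sensing domain. The suppression needs no current and persists despite good clamp and normal localization. Record parent and mutants without the channel, normalize to −120 mV, and fit each cell for amplitude, midpoint and slope. Consider a residue for the coupling mechanism only if its defect remains in those channel-free cells.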